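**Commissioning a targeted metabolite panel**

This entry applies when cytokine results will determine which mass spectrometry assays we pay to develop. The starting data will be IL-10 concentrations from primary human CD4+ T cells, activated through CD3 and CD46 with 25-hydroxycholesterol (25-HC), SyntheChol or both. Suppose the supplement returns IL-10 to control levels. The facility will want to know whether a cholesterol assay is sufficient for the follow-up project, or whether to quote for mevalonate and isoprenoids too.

In these cultures, cholesterol added with 25-HC restores SREBP-2 target transcripts together with IL-10. The rescued cells are expressing their synthesis genes again, so the cytokine data give no grounds for dropping upstream metabolites. A cholesterol-only panel could omit the product that matters.

1. **Collect matched samples.** Divide each donor's cells among vehicle, 2 µM 25-HC, cholesterol and both. Culture for 36 hours on anti-CD3 (2 µg/ml) and anti-CD46 (5 µg/ml), in RPMI with 10% FBS and IL-2 (50 U/ml). Save cells and supernatant so that both readouts describe the same culture.

2. **Measure repression in the rescue arm.** Run qPCR for LDLR, HMGCS1, FDFT1 and DHCR7 in all four conditions, normalising to 18S and the donor's vehicle. This is the essential step, because an add-back demonstrates bypass only when the block persists.

3. **Read the transcripts before cutting analytes.** Low expression during rescue would point to bypass. Expect recovery instead, and record it as lost repression. Transcripts do not measure flux or identify the metabolite responsible, so cholesterol remains a candidate alongside its precursors.

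4. **Follow up the recovery.** Give 25-HC with the cholesterol-free carrier to see whether the carrier accounts for the reversal. Also ask whether cholesterol rescues IL-10 under 5 µM atorvastatin, which inhibits a pathway enzyme directly.

5. **Establish the pathway requirement separately.** Include atorvastatin with and without 250 µM mevalonate. In these cells the statin lowers IL-10 and mevalonate prevents that fall. This justifies studying the pathway, without selecting any one product.

6. **Rank the side branches by direct tests.** Use prenyltransferase inhibitors and add-backs of farnesyl or geranylgeranyl pyrophosphate, since the sterol rescue cannot rule these branches out.

7. **Request the broader quote.** Ask the facility to cover mevalonate, farnesyl pyrophosphate and geranylgeranyl pyrophosphate as well as cholesterol, and attach the rescue-arm qPCR to the purchase request as justification.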